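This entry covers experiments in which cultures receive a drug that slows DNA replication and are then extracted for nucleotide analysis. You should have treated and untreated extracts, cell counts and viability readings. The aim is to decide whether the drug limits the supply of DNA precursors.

A hasty report can mistake cell death or rising NTPs for precursor shortage.

1. Establish whether the drug spares ribonucleotide reductase, because unused dNTPs should then accumulate.
2. Count intact cells, because dead ones add biomass after losing their nucleotides.
3. Compare dNTP/summed NTP ratios with controls only if summed NTPs track intact cell number. Otherwise, compare amounts per intact cell, since shifting NTPs distort ratios.
4. Read all four dNTPs together, because one can fall while most rise.
5. Confirm the pattern in your own cells, because findings vary among laboratories.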